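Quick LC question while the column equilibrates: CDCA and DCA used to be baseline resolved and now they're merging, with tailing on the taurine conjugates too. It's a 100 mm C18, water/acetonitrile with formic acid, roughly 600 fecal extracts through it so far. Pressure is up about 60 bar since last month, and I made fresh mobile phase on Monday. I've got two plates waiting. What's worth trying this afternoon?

Rising pressure, tailing and lost resolution after 600 fecal extracts point to a fouled guard or column inlet. I'd try these in order, injecting your standard mix after each change.

1. Replace the guard and inline filter, if fitted, and reseat the inlet connection. If pressure and peak shape recover, you're done.
2. If the trouble began on Monday, remake the mobile phase, checking the formic acid and any ammonium salt the method uses. Shifted retention times would support this, though it wouldn't explain the pressure.
3. Disconnect the detector and wash to waste with about 20 column volumes each of 90:10 water/acetonitrile, acetonitrile, isopropanol and acetonitrile again, then re-equilibrate. That's roughly 5 mL each for a 2.1 mm column. Drop to about 0.1 mL/min for the isopropanol because it's viscous, and backflush only if the manufacturer allows it.
4. If the peaks are still merged, fit a new column of the same phase. Six hundred fecal extracts is a respectable life, so I'd give it only one wash.

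Run the plates once CDCA and DCA resolve at about 1.5 or better in a pooled extract, because they're isomers and MS won't reliably separate them for you. Meanwhile, keep the plates sealed and cold, and spin them before loading. A strong organic wash ending each gradient will slow the fouling.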